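Point mutants are used to ask whether gripping RNA caps slows influenza polymerase as it moves through the nucleus. One mutant that cannot grip caps does move faster, but probably partly because it also loses contact with a host enzyme. Another, which keeps that contact, moves normally.

Irradiation and marrow replacement are used to ask where a gene acts. In mice lacking the enzyme iNOS, the procedure can also stop inflamed lymph nodes from collecting lymphocytes, possibly through poor vessel dilation. The shortage then resembles failed cell division. Each tool disables something extra that feeds into the measurement.

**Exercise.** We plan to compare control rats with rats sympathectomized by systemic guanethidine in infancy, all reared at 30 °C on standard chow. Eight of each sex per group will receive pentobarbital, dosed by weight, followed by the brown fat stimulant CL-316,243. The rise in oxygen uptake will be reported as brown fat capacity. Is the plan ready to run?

**Solution.** A systemic treatment affects many organs, and any that support the response can limit it. Like the polymerase mutation, sympathectomy removes a second function, here circulatory control. Like irradiation, anesthesia may expose a weakness in just one group. In sympathectomized mice, pentobarbital can make normal brown fat seem badly deficient, probably by restricting oxygen delivery. In rats, this is a suspicion to test.

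Revise the plan to measure awake animals. Pilot the mouse procedure for rats: 90 minutes of acclimation at 33 °C, a saline injection to measure handling, and, after settling, 1 mg/kg CL-316,243 subcutaneously. An anesthetic artifact should shrink when the rats are awake. Check any deficit by respirometry of collagenase-digested brown fat, which needs no circulation.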